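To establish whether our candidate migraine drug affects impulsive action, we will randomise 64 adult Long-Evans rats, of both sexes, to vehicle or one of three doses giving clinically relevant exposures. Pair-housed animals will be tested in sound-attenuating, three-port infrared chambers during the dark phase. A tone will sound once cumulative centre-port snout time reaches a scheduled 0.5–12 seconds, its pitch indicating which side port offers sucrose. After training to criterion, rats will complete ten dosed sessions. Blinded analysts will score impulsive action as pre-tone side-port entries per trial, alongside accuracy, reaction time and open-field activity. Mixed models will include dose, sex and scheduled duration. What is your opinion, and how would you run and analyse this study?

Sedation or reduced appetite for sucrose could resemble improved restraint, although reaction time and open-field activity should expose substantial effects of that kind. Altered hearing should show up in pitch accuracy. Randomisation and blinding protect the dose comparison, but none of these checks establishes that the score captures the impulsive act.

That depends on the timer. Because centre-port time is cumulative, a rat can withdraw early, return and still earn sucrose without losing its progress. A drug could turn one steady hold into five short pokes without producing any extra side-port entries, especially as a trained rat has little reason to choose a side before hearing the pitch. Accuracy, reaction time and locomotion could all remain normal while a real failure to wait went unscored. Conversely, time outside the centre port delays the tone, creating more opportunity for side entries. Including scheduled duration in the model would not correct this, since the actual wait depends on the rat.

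Can the present task capture those failures to wait? It can, because the centre beam registers every exit and return. Leaving only pauses the timer, so a rat can start and cancel several responses within one trial, and these cheap movements are likely to outnumber full side visits. Ending the trial on withdrawal would cap them at one and might train away the behaviour of interest. The same records show how long each absence lasts, so prolonged disengagement, with its extra opportunity for entries, can be told apart from a quick false start.

The study should keep its allocation, doses and cumulative hold, with two changes to the analysis. First, score pre-tone withdrawals that return to the centre without a side visit, per trial, as a main impulsivity outcome alongside side entries, setting cutoffs for flicker and disengagement blind to dose. Second, test whether the dose effect on each differs between short and long holds, divided beforehand at about four seconds, since easy trials could dilute it. Unchanged side entries alone would not show that the drug spares impulsive action.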